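Along a zebrafish larva's flank sit clusters of sensory hair cells that regrow after antibiotic damage. Add a label for DNA copying after a day-long exposure, and you may see no extra labelled cells, as though regrowth needed no division. The copying probably happened before the label arrived. More generally, a negative observation covers only the period that the method can see.

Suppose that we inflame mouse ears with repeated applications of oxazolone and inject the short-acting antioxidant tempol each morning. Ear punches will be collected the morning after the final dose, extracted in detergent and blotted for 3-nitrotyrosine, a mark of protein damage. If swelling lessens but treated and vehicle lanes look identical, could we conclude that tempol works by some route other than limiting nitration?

That inference asks today's sample to testify about yesterday's event. It can do so only if the change persists, and active tissues continually replace their contents. Our ear punch, like the belated label, might miss an early response altogether, sending us after a new mechanism that we don't need. The fish's label at least stays in DNA if supplied on time. Nitration offers no such assurance, so here the harvest itself must move.

In mouse skin inflamed with imiquimod, tempol reduces 3-nitrotyrosine within 30 minutes, yet the reduction is gone at 24 hours even when disease improves. Turnover with renewed nitration is the probable, though untested, reason. Whether oxazolone-treated ears do likewise needs checking before we conclude anything. Compare tempol with vehicle in tissue snap-frozen 30 minutes, about eight hours and 24 hours after injection. Transient suppression should appear as an early gap that later closes.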